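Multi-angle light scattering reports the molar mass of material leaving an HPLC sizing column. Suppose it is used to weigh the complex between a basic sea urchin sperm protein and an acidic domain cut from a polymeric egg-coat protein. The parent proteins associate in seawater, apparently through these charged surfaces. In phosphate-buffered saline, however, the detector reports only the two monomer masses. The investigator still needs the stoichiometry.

The detector can weigh only what survives the column, where dilution separates partners whose attraction is screened by salt. Even 50 mM NaCl, and sometimes 10 mM, can be excessive. Provided both proteins stay soluble, dialyze, mix and run them in 20 mM HEPES, 5 mM NaCl, pH 7.2. Tolerate adsorption of the free basic protein, and verify co-elution on a gel against single-protein runs. This starting point has narrow support, so raise the salt gradually to find your limit. Low salt also invites artifacts, so check the stoichiometry by native mass spectrometry near 5 mM ammonium acetate.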